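Can a tissue look enlarged when it is actually missing? In certain mutant zebrafish, a fluorescent pacemaker marker spreads across the atrium, but much of it sits in cells from the heart's outer covering. A tool's minor, overlooked targets can dominate a result once circumstances change, while the intended target gets the credit.

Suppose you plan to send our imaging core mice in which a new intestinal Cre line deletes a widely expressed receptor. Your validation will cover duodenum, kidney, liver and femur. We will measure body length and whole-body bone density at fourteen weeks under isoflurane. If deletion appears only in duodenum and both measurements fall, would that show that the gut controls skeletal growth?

Your Cre line, like the fish marker, may reach cells you have not examined. Our measurements include vertebrae, which arise from somites, whereas the femur comes from lateral plate mesoderm. Vertebral deletion could therefore masquerade as a gut effect.

We cannot say that your line does this, but the kidney driver γGT-Cre can recombine in spine with long bone negative, probably deforming vertebrae in some crosses. Before drawing your conclusion, please test lumbosacral spine separately in several mice, record tail shape from birth, and book spinal radiographs. Ask us for separate limb values, since a positive spine would leave both original measurements potentially confounded.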